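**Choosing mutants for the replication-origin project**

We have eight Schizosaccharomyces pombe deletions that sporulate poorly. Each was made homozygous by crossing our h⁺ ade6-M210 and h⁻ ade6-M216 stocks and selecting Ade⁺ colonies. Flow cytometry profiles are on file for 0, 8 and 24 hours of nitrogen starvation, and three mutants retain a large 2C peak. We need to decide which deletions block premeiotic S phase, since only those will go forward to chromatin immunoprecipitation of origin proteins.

These profiles add together every kind of cell in the flask. Complementation at ade6 selects for diploidy but does not stabilize mat1, so the cultures include cells that express only one mating type and cells that mate. Meiosis needs both types. The first group should therefore stay at 2C and resemble a replication block, while the second inflates the higher peaks. Neither colony color nor bulk PCR excludes this mixture, so rebuild the strains before choosing. The first two steps matter most.

1. **Make prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents.** This deletion in the H1 homology box prevents mating-type switching.
2. **Link natMX to one mat1 allele and hphMX to the other.** Double resistance then requires both alleles. Put each candidate deletion into both parents with a third marker.
3. **Include map3 and mam1 promoter reporters in different colors.** They reveal P and M expression, respectively.
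4. **Mate on malt extract agar, and streak the next day onto yeast extract agar with nourseothricin and hygromycin.** Pick fresh colonies, because overgrown diploids can enter meiosis.
5. **Inoculate minimal sporulation liquid with nitrogen but no amino acids at OD600 0.025.** Grow overnight to 0.3–0.5, wash three times in nitrogen-free medium, and resuspend at 0.5 to begin starvation.
6. **Check the population.** Starved cells should activate both reporters, and wild type should sporulate within 24 hours without mating. Gate out clumps, which overstate DNA content, expecting to keep roughly 70–95% of cells.
7. **Run mei3Δ and mei4Δ alongside.** They show 2C arrest and replication without sporulation, respectively.
8. **Inspect samples by microscopy.** A 4C cell may be dividing mitotically, and events below 2C are probably spores.

Advance the mutants that stay at 2C with both reporters on. Switching is only the inferred cause of the mixture, since the new strains also differ in selection, and tight synchrony is not guaranteed.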